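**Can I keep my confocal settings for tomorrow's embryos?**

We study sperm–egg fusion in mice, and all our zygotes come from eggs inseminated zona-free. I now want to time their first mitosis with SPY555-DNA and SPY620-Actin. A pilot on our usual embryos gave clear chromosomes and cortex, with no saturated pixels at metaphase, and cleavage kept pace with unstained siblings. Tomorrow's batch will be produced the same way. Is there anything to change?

You can keep your settings. The time to reconsider them is when a pilot and an experiment differ in whether the zona pellucida is present. Mouse zygotes stripped with acid Tyrode's are reported to label much more strongly than intact ones, so exposures chosen on intact embryos may saturate stripped ones.

Your eggs are inseminated without a zona, and that was also true of the pilot. There is no coat left to remove and no mismatch between preparations. Nobody has established whether acid itself contributes to the reported gain, but your signal is already sufficient, so an extra treatment would be a needless risk.

Proceed with ordinary staining. These are working values, and if your successful pilot used different ones, keep yours.

1. Rinse the zygotes in KSOM. Pipette gently, as they are sticky and easily damaged.
2. Prepare 500 µL of KSOM with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000.
3. Incubate the embryos in it for 1.5 hours at 37°C in humidified 5% CO₂. Leave off the oil, which reportedly makes labeling more consistent.
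4. Wash them into medium holding each dye at 1:1,500.
5. Move them to the imaging chamber in that medium, and then overlay it with mineral oil.
6. Load the pilot's laser powers, exposure times, z-spacing and frame interval. Look over the first stack as you normally would, confirming that the DNA channel has room for the chromosomes to brighten as they condense.
7. Record the division, keeping unstained siblings from the same insemination as your reference for mitotic timing and cleavage.

You chose your exposures on embryos prepared exactly like the ones you will film, so the pilot you have already done is the right one.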